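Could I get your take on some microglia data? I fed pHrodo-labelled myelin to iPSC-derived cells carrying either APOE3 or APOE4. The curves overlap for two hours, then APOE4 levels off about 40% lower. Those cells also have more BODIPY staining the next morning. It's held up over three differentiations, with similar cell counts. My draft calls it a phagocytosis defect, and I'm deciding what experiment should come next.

I'd run a pulse-chase before calling it a phagocytosis defect. Matching early curves suggest normal initial uptake, and the plateau plus extra BODIPY fits slower cargo processing. pHrodo also dims if lysosomes are less acidic.

Feed myelin carrying both pHrodo and Alexa Fluor 647 for one hour, wash, and image at 0, 2, 6 and 24 hours.

- Equal uptake with a lower pHrodo/647 ratio suggests weaker acidification. Include 100 nM bafilomycin as a control.
- Slower clearance, confirmed by MBP western, indicates impaired degradation.
- Less internalized 647 only during a parallel continuous feed means uptake stalls as cargo builds up.

Include BODIPY on unfed cells, since APOE4 microglia can have more droplets at baseline. For now, write "reduced accumulation of pHrodo-myelin signal."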